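A transporter that stops without calcium is easily mistaken for one that calcium regulates. In negatively charged lipid vesicles at low salt, however, calcium can restore uptake even when the protein lacks its calcium sensor. Magnesium serves equally well, probably because the membrane simply needs divalent ions.

Plant breeders face a similar trap when doubling chromosomes with a drug. Stem pieces shaken in medium with solvent alone can also yield doubled shoots, possibly through stress. In both cases, the treatment supplies something ordinary along with its special ingredient, which takes credit for both.

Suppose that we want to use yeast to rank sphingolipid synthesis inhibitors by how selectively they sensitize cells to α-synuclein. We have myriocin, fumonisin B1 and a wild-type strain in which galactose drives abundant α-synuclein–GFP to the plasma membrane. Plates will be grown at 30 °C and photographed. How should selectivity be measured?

Here too the treatment has two parts: a particular protein, and a heavy delivery to a membrane. Just as calcium is one divalent ion among several, α-synuclein is one membrane cargo among many. Empty vector or soluble GFP would remove the delivery as well, like a plant control that was never shaken. An inhibitor that makes any such cargo harmful could then top our ranking.

That danger is real. When sphingolipid synthesis is disrupted, normally harmless GFP with a plasma membrane anchor forms puncta and can impair growth, severely so with fumonisin B1, while soluble GFP is unaffected.

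Therefore, fuse the last nine residues of Ras2 to GFP's extreme C terminus, keeping the same vector and promoter. Confirm that it reaches the membrane, matches α-synuclein in abundance and is harmless without drug. Choose doses that soluble GFP cells tolerate, and after three days divide treated by untreated growth for each construct. Rank the inhibitors by how far α-synuclein's ratio falls below anchored GFP's.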